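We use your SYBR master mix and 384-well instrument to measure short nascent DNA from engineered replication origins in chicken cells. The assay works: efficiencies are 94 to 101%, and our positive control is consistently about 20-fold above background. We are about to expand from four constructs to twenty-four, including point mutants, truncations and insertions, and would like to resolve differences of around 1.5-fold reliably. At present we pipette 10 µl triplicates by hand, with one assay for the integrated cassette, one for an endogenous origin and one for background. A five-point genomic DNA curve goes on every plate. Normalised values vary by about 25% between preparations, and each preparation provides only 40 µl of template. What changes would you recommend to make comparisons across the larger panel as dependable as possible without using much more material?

Match amplicon positions first, then invest in independent preparations. Moving an amplicon under 200 bp towards the origin's G-quadruplex (G4) motifs may double its signal, making truncations look stronger.

1. Where edits change that spacing, use construct-specific primers at one distance downstream of the last required G4 (say 330 bp, within 20 bp), calibrated on each line's genomic DNA. Otherwise, keep the shared pair.
2. Screen with three preparations across two clones, then confirm close calls with six to eight fresh ones and extra positions, in case the peak moved. At 25% CV, about seven gives 80% power for a single 1.5-fold comparison.
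3. Randomise constructs across batches, include the intact origin in each, and keep harvest density and size fractions constant.
4. Run 5 µl triplicates with 1 µl template, ideally dispensed electronically. Three assays consume only 9 µl.
5. Add a second endogenous origin and normalise to the geometric mean.
6. Keep each batch on one plate with the same aliquoted standards, and analyse log ratios with batch as a blocking factor.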